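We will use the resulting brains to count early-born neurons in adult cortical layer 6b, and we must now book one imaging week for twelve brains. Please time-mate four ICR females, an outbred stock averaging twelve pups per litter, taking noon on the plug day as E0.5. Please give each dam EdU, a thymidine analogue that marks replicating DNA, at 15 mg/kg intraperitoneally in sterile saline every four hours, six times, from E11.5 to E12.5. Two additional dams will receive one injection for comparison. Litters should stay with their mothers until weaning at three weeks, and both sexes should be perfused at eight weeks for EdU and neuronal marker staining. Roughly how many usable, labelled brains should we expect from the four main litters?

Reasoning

Four litters of twelve would give 48 pups, or perhaps 35 to 40 after failed pregnancies and ordinary losses. Those losses alone would hardly threaten twelve brains. Nor should label dilution, since layer 6b neurons are born around this window and retain their EdU once they stop dividing.

The harder question is whether the labelled embryos develop normally. EdU is not a harmless substitute for thymidine. Once incorporated, it provokes DNA damage responses and can cause arrest or death, particularly when cells replicate again. Each 15 mg/kg dose is modest, and even the 90 mg/kg total may leave the dams looking well, but their health tells us little about rapidly dividing embryos.

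A single pulse reaches only the cells then in S phase, leaving others to compensate. Our injections come every four hours, about the length of S phase in these progenitors, and span twenty hours, or roughly two cell cycles. Nearly every cycling cell will therefore take up EdU, many in successive rounds, leaving almost no untouched reserve. The same applies to the developing blood system, gut and other organs. Even a 20 percent loss per division would leave only a third of the expected cells after five divisions.

This schedule could look fine in embryos collected shortly afterwards, but we need birth, suckling and eight weeks of survival. We risk resorption, stillbirth or early death across all four litters together, since they share the exposure. Survivors could also have undersized cortices, making their neuron counts unrepresentative.

We should plan on few or no usable brains from the main litters, and hold off booking the imaging week. Falling short of twelve seems more likely than not, although the severity at this dose is uncertain. We should first run one six-dose litter alongside the two single-injection dams, checking survival and brain size at weaning. The single-injection litters are our likelier source of twelve healthy, labelled brains.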